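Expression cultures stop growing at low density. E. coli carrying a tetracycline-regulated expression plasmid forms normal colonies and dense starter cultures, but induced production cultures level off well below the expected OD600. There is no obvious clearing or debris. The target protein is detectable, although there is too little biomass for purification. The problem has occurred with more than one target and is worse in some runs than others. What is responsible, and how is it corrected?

The likeliest cause is induction that is too early or too strong, slowing the cells before they have built enough biomass. Anhydrotetracycline (aTc) added at inoculation can inhibit cells carrying even an empty tet vector, at a dose harmless to plasmid-free cells, so the targets need not be toxic. Small differences in density at induction could explain the variation between runs. Grow without inducer to OD600 0.5 to 0.6 in LB, then add aTc and harvest after three to four hours at 30 °C, or overnight at 20 °C. If you already induce at that density, compare 10, 25, 50, 100 and 200 ng/mL.

Other causes worth considering, in order, are these:

- The inducer is inhibiting growth. Tetracycline and doxycycline are active antibiotics, and even aTc inhibits at high doses. Check the compound and dilution, and make fresh aTc, stored dark at -20 °C. A 2 mg/mL stock diluted 1:10,000 gives 200 ng/mL.
- The production flasks are short of oxygen or turning acidic. Fill baffled flasks to no more than a fifth, shake at 200 to 250 rpm, and buffer any medium containing sugar. A final pH below 6 suggests acid accumulation.
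- The targets share a toxic feature, such as a secretion signal or membrane segment. Lower the dose and temperature, or try a cytoplasmic construct where practical.

To separate these in a day, grow the expression strain, empty vector and plasmid-free host, split each at OD600 0.5, and induce half. Inhibition of the host implicates the inducer, inhibition of both plasmid strains implicates induction of the backbone, and inhibition of only the expression strain implicates the protein. If you normally induce earlier, run that timing too, since the backbone effect may disappear at 0.5. Include an uninduced flask at production scale, since a stall there points to aeration or medium. Dilute samples to read below 0.5, because dense cultures give a false plateau.

If growth still stops after induction, build the biomass first. Grow a fresh transformant in Terrific Broth to OD600 1.5 to 2, induce for two to three hours, and judge the result by soluble protein per litre.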